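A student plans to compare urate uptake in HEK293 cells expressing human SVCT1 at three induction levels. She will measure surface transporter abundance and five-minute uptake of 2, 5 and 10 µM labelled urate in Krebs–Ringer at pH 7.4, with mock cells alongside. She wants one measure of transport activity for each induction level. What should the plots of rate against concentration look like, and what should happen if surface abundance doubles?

Each well accumulates label through SVCT1 and through background routes. While uptake is linear with time, subtracting mock uptake and dividing by time and protein gives the transporter's rate at concentration S:

v = Vmax × S/(Km + S).

At these tracer concentrations, S is much smaller than Km, so the denominator is approximately Km. Hence:

v ≈ (Vmax/Km) × S.

Each plot should be nearly straight and pass through the origin. Its slope is the clearance, v/S. Since Vmax is proportional to the number of working surface transporters, doubling that number should double the slope, provided Km and the sodium gradient stay the same.

Separating Vmax from Km would require curvature, and therefore millimolar urate, which dissolves poorly in neutral buffer. That is when pH 10 deserves a check, as SVCT1 in these cells can sustain about the same five-minute tracer uptake there. This student needs only slopes, and her highest concentration, 10 µM, is easily soluble. She should keep pH 7.4 and compare the three clearances.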